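Ten thousand Borrelia cells injected into an immunodeficient mouse can yield the same bacterial burden whether or not they lack an attachment protein. With a smaller inoculum, the mutant does far worse. The generous dose probably lets it catch up as burdens near their upper limit.

Platelets offer a second case. Mild inhibition of myosin sharply weakens their pull on a surface but leaves their shape almost untouched, probably because a normal-looking skeleton requires little motor activity. A microscopist scoring shape would miss the weakness.

In both, the measurement stays flat across a wide range of underlying ability.

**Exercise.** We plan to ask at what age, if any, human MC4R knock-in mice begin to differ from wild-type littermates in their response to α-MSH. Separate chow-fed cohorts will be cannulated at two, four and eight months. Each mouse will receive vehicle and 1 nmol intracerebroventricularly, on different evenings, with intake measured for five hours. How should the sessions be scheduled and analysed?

**Solution.** Every age is examined with the same intense stimulus. If that places the response on the flat top of its curve, ability can decline a long way before the measurement follows. The nanomole resembles the generous inoculum, while feeding, like platelet shape, can look normal despite weakened machinery. Onset would be dated too late or missed entirely, however closely the ages were spaced.

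The schedule needs another dose, because reduced sensitivity in humanized mice can be evident at about 40 pmol α-MSH and already hidden at 200 pmol. Begin each age with a wild-type pilot to find the least that reliably suppresses feeding, since it may shift with age. Then allow three counterbalanced sessions, with recovery between them, for vehicle, that dose and five times that dose, provisionally 40 and 200 pmol. Inject two hours before darkness, normalize to individual baselines, and estimate the genotype-by-dose interaction at each age. Significance in one genotype alone does not establish a difference.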